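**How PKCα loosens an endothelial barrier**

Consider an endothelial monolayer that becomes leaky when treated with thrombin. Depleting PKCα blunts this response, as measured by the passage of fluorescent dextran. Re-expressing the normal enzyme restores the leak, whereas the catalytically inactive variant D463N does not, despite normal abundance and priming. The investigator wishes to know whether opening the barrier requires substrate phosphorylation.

One failed rescue cannot decide this, because a primed mutant may also lose non-catalytic functions. D463N weakens ATP binding more than a thousandfold and behaves abnormally in cells. The equally inactive D463H weakens it roughly a hundredfold and can reproduce or exceed wild-type behavior.

Measure each protein's ATP affinity by titration, then repeat the dextran assay with both mutants, wild type and empty vector, matching expression. Rescue by either mutant makes catalysis dispensable under those conditions, although D463H might bypass a normal requirement. Findings vary among laboratories, so verify which mutant retains normal activation-induced turnover in your cells.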